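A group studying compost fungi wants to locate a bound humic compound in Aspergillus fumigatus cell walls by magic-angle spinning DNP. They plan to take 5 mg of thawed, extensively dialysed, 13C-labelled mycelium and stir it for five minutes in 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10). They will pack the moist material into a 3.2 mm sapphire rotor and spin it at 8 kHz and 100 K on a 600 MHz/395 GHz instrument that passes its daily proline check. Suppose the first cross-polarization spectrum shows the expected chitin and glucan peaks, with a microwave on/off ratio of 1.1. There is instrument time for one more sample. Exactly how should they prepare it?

An on/off ratio of 1.1 means that the protons feeding the labelled chitin and glucan gain almost no polarisation. It does not directly report whether AMUPol is working. A well-polarised solvent surrounding unpolarised lumps would look much the same, because the labelled mycelium dominates the carbon spectrum.

The proline check makes a microwave fault unlikely. The fresh radical, glass-forming solvent, sapphire rotor and temperature are all suitable, and the lower efficiency of AMUPol at 600 MHz should still leave a substantial enhancement.

Chemical reduction could silence the radical. However, extensive dialysis should have removed small cellular reductants, and the solution supplies about one micromole of nitroxide groups. Residual thiols and bound humic hydroquinones would have to destroy most of that within five minutes, which seems demanding for 5 mg of material. Melanin, humic radicals or bound iron could drain polarisation through fast relaxation. That remains possible, although ordinary polysaccharide peaks give no positive sign of a heavy paramagnetic load.

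Access looks weaker. Mycelium forms water-filled, tangled clumps, and brief stirring in viscous glycerol may only coat them. Polarisation spreads over roughly a micrometre or less, so their interiors would freeze with little radical or glycerol while still giving normal cross-polarisation peaks. More concentrated AMUPol would not close that distance.

They should blot another 5 mg of the dialysed mycelium to remove free water, keeping it moist, and grind it by hand in a small chilled agate mortar with 50 µL of the same fresh 10 mM AMUPol solution for ten to fifteen minutes, until it forms a uniform paste without visible clumps. They should then pack it into the sapphire rotor with a brief spin, freeze it promptly and measure under unchanged conditions. The one precaution is to keep it cold throughout, which slows any remaining reduction. I am moderately confident that poor contact is the main fault and expect a severalfold improvement, though relaxation by the humic material could limit the gain.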